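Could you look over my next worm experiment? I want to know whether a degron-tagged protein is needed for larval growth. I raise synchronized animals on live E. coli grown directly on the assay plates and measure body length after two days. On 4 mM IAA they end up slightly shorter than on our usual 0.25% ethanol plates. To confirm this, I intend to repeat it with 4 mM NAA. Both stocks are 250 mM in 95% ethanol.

Body length reflects food supply as well as protein function, and at 4 mM either of your stocks can leave a poorer lawn than the water-dissolved potassium salt, K-NAA. Agreement between IAA and NAA could therefore mean that both groups were underfed.

First, correct the control. Plate ethanol is the stock percentage times the final dose divided by the stock concentration, so yours is 95 × 4 / 250 = 1.52%, about six times what your controls receive.

Next, replace the NAA with a 250 mM aqueous stock of K-NAA, using plain plates as its control. Try 1 mM, and go higher only if the protein persists.

Then seed all plate types alike and examine them before adding larvae, because the evidence on lawns is thin and the cause is unsettled. Feed equal portions of concentrated bacteria if they differ.

Finally, measure tagged and untagged worms on K-NAA, IAA and their respective controls. Neither auxin reliably outperforms the other, and their phenotypes can differ, so an effect this slight needs testing on both.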